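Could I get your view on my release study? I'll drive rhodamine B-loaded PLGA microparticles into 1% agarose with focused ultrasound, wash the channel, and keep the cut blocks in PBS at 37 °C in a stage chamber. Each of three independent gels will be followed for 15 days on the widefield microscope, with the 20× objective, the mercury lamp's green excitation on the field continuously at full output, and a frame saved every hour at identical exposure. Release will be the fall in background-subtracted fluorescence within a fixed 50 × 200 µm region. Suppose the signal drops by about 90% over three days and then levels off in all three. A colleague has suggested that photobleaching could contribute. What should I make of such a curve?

The region will dim whether dye leaves it or is destroyed in place, so I'd first consider the light dose. Hourly frames sound gentle, but your excitation stays on between them, giving 72 hours of illumination in three days. Rhodamine B is fairly photostable, yet a full-power mercury lamp through a 20× objective typically fades it over roughly minutes to hours. Even allowing for some protection inside PLGA, bleaching could account for most or all of your drop.

The plateau doesn't help, since it could be residual background or a more protected dye fraction. Nor does agreement between gels, because all three receive the same light.

I'd shutter the lamp between frames and attenuate it. At 100 ms per frame, the whole 15 days would need only about 36 seconds of exposure. Then compare against a field imaged only at the start and end, and measure dye appearing in the PBS.

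Your colleague is right: as planned, the curve would probably be dominated by bleaching, and you couldn't read it as 90% release.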